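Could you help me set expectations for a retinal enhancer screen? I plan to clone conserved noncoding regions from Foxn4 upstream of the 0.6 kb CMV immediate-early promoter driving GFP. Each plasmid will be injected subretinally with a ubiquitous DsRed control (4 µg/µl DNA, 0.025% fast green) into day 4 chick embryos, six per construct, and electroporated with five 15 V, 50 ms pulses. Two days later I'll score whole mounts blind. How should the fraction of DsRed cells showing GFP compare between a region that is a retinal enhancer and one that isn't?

An enhancer screen needs a promoter that stays nearly silent until a regulatory element activates it. The main question is therefore whether this vector would express GFP with an inactive insert, or with none. A little leak would be tolerable: if it lit up a few percent of electroporated cells, an enhancer active in a third of them would still stand out.

The 0.6 kb CMV immediate-early fragment, however, is the full-strength version, containing several hundred bases of powerful viral enhancer as well as the core promoter. Minimal CMV is only roughly 60 to 120 bp. The long fragment drives strong expression in embryonic chick retina, and two days is too short for silencing to provide a dark background. Co-electroporated plasmids also largely enter the same cells, especially at this DNA concentration, so most red cells will carry a reporter that is already on.

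A real enhancer might add some brightness, but it could barely increase the number of cells scored positive. Its cell-type specificity would also be hidden, because CMV would drive GFP in cells where the enhancer is inactive. Normalising to DsRed corrects for delivery and cannot remove this ceiling.

The two fractions should therefore be high and about the same, roughly 80% or more of DsRed cells, whether or not the region is a retinal enhancer. Inactive regions would look like hits, and small differences would mostly reflect plasmid delivery and detection thresholds. Before cloning the panel, replace the fragment with a true minimal promoter, such as minimal β-globin or a TATA-only CMV core. Confirm that the empty vector and a neutral insert give almost no GFP and that a known retinal enhancer works. An active region should then produce GFP in a distinct subset of red cells, while an inactive one stays near background.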